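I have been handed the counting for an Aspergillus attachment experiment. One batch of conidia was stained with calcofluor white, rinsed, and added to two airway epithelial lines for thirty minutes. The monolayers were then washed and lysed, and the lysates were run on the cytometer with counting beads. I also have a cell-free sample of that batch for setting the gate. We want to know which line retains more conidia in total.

Can I trust a cell-free gate? It fails when calcofluor is added after coculture and dimness is read as uptake, because epithelial cells can leave external conidia staining weakly. That question would need confocal stacks with a membrane label. These conidia, however, took up the dye before meeting any cells, and I am using it only to find them. I will gate on the cell-free sample as usual, convert events to conidia per well using the beads, and compare the lines by 100 × recovered / added.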